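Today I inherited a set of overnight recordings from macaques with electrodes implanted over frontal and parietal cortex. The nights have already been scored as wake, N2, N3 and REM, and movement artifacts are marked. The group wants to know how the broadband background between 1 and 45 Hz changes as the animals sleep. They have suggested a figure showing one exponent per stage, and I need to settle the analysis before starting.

Intracranial spectra tend to be fairly flat at low frequencies and then fall beyond a knee. If the knee slides down, a line through the whole range gets steeper without any change in the final rate of decay. One exponent per stage could therefore misdescribe the effect or miss it.

In humans, the exponent fitted with a knee is about the same in N2, N3 and REM, though higher in wake. It shows neither the N3 maximum of broadband slopes nor the frequent REM maximum at 30–45 Hz. What moves is the knee, which is highest awake and lowest in N3. That evidence is exploratory and comes from epilepsy patients, so I must check it in macaques.

1. I will declare knee frequency the primary outcome, judge power conservatively at the animal level, and set an equivalence margin for the exponent now.
2. I will compute Welch spectra with 15-second windows and look for a bend in each stage on log-log axes.
3. I will fit log10 P(f) = b − log10(k + f^χ), once with k free and once with k = 0, allowing up to eight peaks 1–12 Hz wide.
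4. Within each stage, I will compare BIC = N·ln(MSE) + p·ln(N). N counts frequency bins, and p is three per peak plus three with a knee or two without. A real knee may lower BIC by only a few points. R² can look excellent either way, because false peaks fill in the bend.
5. I will calculate knee frequency as k^(1/χ), flag values outside 1–45 Hz, compare stages within animals, and test χ against my margin.
6. I will fit a line from 1 Hz to the knee, since the assumed plateau may itself tilt with stage.

The figure will show the knee beside both exponents. If the line steepens while the knee falls and χ holds steady, I will call it a knee shift and draw no conclusion about excitation-inhibition balance.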